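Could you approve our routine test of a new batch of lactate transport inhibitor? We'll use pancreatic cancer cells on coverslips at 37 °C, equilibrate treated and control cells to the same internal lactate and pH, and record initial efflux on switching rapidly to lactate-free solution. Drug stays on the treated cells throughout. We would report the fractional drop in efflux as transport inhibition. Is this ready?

Using a flow to judge a partly blocked pathway can mislead, because material gathers behind the block and forces more through. In cultures left to make lactate for hours, that can conceal most of an inhibitor's effect, although labs disagree and any claim about sustained output needs checking in the line concerned.

For that to happen, though, treated cells must have a larger driving force than controls. Yours start with equal internal lactate and pH, face the same solution, and are read before those conditions diverge. Efflux is permeability multiplied by driving force, so the ratio of your initial rates is the ratio of permeabilities. Run it as written, and report one minus that ratio as the inhibition of transport.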